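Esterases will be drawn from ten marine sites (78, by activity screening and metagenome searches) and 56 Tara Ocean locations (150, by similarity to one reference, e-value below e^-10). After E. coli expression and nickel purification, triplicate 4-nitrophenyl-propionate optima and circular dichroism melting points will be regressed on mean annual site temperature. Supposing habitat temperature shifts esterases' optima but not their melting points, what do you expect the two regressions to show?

The optimum reflects how catalytic rate and loss of activity vary with temperature, whereas circular dichroism follows overall unfolding. An active site can lose function well before the fold melts, so the two can vary separately.

The collections were selected differently, which could shift their baselines, but fitting each separately handles that. Enzymes from one site should be treated as a cluster. Differences between esterase families will add scatter, although 228 enzymes from 66 locations should reveal a moderate trend over a broad temperature range.

Under the stated assumption, expect optima to rise with mean annual site temperature, with considerable scatter, and melting points to give a slope indistinguishable from zero.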